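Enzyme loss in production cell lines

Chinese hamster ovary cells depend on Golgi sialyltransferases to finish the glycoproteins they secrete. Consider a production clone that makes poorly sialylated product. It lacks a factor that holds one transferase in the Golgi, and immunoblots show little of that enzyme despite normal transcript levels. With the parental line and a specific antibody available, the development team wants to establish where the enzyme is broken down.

The usual first experiment is to stain cells after a long incubation with bafilomycin A1. However, this drug also neutralizes the Golgi and can preserve the enzyme there, apparently by preventing departure. The image may therefore conceal its normal destination.

Instead, purify lysosomes from both lines without bafilomycin, using untreated cultures and cultures given E64d, leupeptin and pepstatin A for 24 hours. Immunoblot for intact enzyme and for fragments that microscopy may overlook, relative to a lysosomal membrane protein. Enrichment in the clone indicates delivery, but may emerge only when the inhibitors slow digestion. Its absence does not exclude delivery.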